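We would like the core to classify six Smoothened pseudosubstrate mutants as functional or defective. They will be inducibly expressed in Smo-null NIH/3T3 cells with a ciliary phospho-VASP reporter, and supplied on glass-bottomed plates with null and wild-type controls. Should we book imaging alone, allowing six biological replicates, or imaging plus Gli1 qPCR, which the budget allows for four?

Your first option lets one measurement stand for everything a protein does. Mutations can separate readouts that move together in the wild type, and extra replicates cannot reveal a defect in the one left unmeasured. Here, imaging alone could pass a transcriptionally dead mutant as functional.

Please book both. W622A/R632A/R633A can lower this reporter yet fail to induce Gli1, for reasons still unclear. Experience across labs is mixed, so send that mutant too, and we will check how it behaves here. Send A635S as well, since this mutation, designed to make the pseudosubstrate a substrate, does weaken suppression.

Plate sister wells for RNA, and give both sets 100 nM SAG for 24 hours. We will pulse the imaging wells with forskolin for 15 minutes, starting at 100 nM, check that ciliary Smoothened levels match, and return separate scores for suppression and transcription for each mutant.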